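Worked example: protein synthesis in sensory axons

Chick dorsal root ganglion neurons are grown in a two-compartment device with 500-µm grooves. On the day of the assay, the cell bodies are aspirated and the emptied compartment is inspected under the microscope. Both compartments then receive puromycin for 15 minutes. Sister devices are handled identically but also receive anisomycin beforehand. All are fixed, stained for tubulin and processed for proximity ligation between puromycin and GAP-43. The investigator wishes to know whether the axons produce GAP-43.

Establish first whether any cell bodies were connected to the axons while the label was present. Where they are, somatic products may reach distal axons within minutes, so neither long grooves nor a brief pulse proves local origin. Such cultures require puromycin on the axonal side alone, together with tests for crossover in each direction. In this preparation, aspiration preceded the pulse. No somatic source of labelled protein remained, and adding puromycin to both compartments is sound.

Proceed with the standard comparison. Select unfragmented axons at matched distances from the grooves, count the puncta within the tubulin-positive region, and divide by its area. Average the fields for each independent culture, then compare these values with those of the paired anisomycin devices.

Provided that the GAP-43 antibody is specific, a reproducible excess over the inhibitor control supports synthesis in the axons. No crossover control or correction is required. The conclusion applies to recently severed axons, and the puncta give only approximate positions of synthesis, since puromycin releases chains from their ribosomes.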